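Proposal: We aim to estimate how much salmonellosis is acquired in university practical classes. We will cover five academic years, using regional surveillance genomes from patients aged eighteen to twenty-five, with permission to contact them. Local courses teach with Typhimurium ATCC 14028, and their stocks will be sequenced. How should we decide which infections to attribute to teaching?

Review: The suspected source here is a culture held all over the world. Resemblance identifies a source only when other sources look different, and a common reference may have virtually unchanged descendants elsewhere, conceivably from many brief escapes.

ATCC 14028 has these in food, livestock and rivers. Counting every match would blame classes for unrelated infections and overlook their real sources.

Even an exact core-genome match does not establish laboratory exposure, so base attribution on the history. Ask each patient about class attendance, other laboratory contact, household members, food and animals. Compare onset with the dates when the strain was handled, and check the diagnostic laboratory's controls too. In whole assemblies, engineered markers indicate laboratory origin, while new natural plasmids or prophages favour time outside. Most will have neither. Attribute illness to teaching only with such corroboration of exposure, and keep unexplained matches as provisional cases of unresolved source.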